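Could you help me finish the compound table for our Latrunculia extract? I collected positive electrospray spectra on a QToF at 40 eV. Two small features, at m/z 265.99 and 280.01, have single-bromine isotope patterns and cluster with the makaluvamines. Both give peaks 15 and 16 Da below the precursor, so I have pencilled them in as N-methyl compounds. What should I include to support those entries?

Revisit the lighter feature, because it may have no methyl. The pyrroloiminoquinone core can expel •CH₃ and CH₄ even when unmethylated, apparently by rearranging. Exact masses cannot distinguish that from true methyl cleavage.

1. Determine your mass error from known compounds, and look for the HCN and CH₃NO losses that suggest unbranched makaluvamines.

2. Make the decisive comparison. Bromine adds 77.9105 Da, putting the unmethylated protonated core at 265.9923 and its methyl homologue at 280.0080. Check that corresponding core fragments also differ by 14.0157 Da, pairing ions with equal bromine content.

3. Consider whether O-methyl or a side-chain remnant could supply that carbon.

4. If formulas and fragments agree, list 280.01 as "putative N-methyl" and 265.99 as "putatively unmethylated". A matching reference spectrum also supports a label. With only the losses, leave both unassigned.

5. Test these criteria on makaluvamines I and A, the methyl-free and N-methyl standards, since the approach remains unvalidated.

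Naming the methylated nitrogen requires NMR or a standard matching in both retention time and spectrum.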